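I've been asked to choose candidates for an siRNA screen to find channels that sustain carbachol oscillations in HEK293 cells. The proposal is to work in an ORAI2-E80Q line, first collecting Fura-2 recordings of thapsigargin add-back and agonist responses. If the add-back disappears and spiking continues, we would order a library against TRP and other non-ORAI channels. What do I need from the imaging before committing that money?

Pore mutants can wipe out the HEK293 add-back while only partly suppressing oscillations, even though deleting all three ORAIs makes those oscillations run down. Probably a trickle that Fura-2 misses is enough. So I could spend the budget hunting another channel when ORAI is still doing the work. Nor can I predict the block from the construct, since ORAI1-E106Q leaves HEK293 cells spiking but largely silences HSG salivary cells.

I need a zero-entry comparison during stimulation. I'll image parental cells and verified expressers for 15 minutes in 10 µM carbachol and 2 mM Ca2+, each with and without 5 µM Gd3+. I won't use 1 mM, which blocks extrusion and keeps spikes going. Most untreated parental cells should oscillate, every group must fire initially, and Gd3+ must run the parental cells down, or I'll troubleshoot.

If the mutant fades like those treated controls and Gd3+ adds nothing, block is functionally complete. If Gd3+ removes late spikes, entry remains, by a route this test doesn't identify. In that case I'll hold the order and compare against the ORAI1/2/3 triple knockout.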